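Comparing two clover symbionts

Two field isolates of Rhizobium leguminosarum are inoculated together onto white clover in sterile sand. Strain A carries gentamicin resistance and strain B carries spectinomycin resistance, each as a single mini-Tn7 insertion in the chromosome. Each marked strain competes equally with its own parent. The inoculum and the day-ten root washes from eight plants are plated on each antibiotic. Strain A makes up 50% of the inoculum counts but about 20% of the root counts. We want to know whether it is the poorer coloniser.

Selective plates count cells that still have their marker, so first consider whether the marker could have disappeared during ten days without antibiotic. This is a real risk with plasmids. Some wild rhizobia readily lose even vectors stabilised by RK2 par genes, such as pJP2, and then look less competitive than they are. With such a marker, we would measure retention in each strain without selection and identify the sensitive colonies independently.

Here, both markers are in the chromosome and are inherited with it at every division. Each marked strain has also been checked against its parent. The counts can therefore be used as they stand.

1. Convert each colony count to colony-forming units per millilitre by multiplying by the dilution factor and dividing by the volume plated in millilitres.

2. Calculate the initial share of strain A as p₀ = A/(A + B), using the inoculum counts. Here p₀ is 0.50.

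3. Calculate its final share, p, in the same way for each plant.

4. Calculate each plant's competitive index as [p/(1−p)]/[p₀/(1−p₀)]. A plant with p = 0.20 gives (0.20/0.80)/(0.50/0.50) = 0.25. Equal competitors would give 1.

5. Take the logarithm of each index, and find the mean and its standard error, treating plants as the replicates. With eight plants, the 95% confidence interval is the mean plus or minus 2.365 standard errors. Transform the mean and both limits back to the original scale.

If the whole interval lies below 1, conclude that A is the poorer coloniser under these conditions, its ratio to B having fallen about fourfold. No retention correction is needed. The conclusion applies to root colonisation, and any claim about nodulation requires scoring nodule occupancy, because the two abilities can differ.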